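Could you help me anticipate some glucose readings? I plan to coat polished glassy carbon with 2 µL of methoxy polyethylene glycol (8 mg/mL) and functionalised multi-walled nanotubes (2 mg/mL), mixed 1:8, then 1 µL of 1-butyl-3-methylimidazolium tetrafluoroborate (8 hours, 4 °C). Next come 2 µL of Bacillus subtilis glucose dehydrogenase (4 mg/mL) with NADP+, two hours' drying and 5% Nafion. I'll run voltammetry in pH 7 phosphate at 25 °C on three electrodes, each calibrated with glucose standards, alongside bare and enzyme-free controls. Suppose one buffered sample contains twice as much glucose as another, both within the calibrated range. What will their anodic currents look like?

The anodic signal in this design comes from NADPH. Glucose dehydrogenase oxidises glucose while reducing NADP+, and the nanotube surface reoxidises the NADPH, returning cofactor for further turnover. The measured current is this contribution plus a background from capacitive charging and nanotube surface groups.

That background could imitate or obscure a response, since nanotubes and ionic liquid give substantial charging currents. However, it does not scale with glucose, and glucose itself is barely oxidised on carbon at pH 7 at the relevant potentials. A buffered glucose sample supplies no other obvious oxidisable species. If there were no working enzyme, the two samples and the blank would give essentially the same trace, as the bare and enzyme-free controls should.

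Contact with the nanotubes, polymer or ionic liquid could unfold some enzyme, and some activity loss on drying and Nafion coating is likely. Unfolded protein, however, makes no NADPH, so it lowers sensitivity without creating a false glucose response. Partly altered enzyme could have different kinetics, but the standards are measured with that same enzyme. To overturn the comparison, inactivation would have to be nearly complete, which a usable calibration excludes.

Loss of soluble NADP+ or fouling between readings could also reduce the response. Nafion's negative charge slows escape of the anionic cofactor, and sensitivity would have to fall by about half between the two measurements to erase a twofold difference. That is unlikely for consecutive readings, and repeating a standard afterwards would reveal smaller drift.

The sample with twice the glucose should therefore give the larger anodic current on each electrode. In the linear part of the calibration, its blank-subtracted current should be about twice as large, while the raw currents will differ by less than twofold because they share a background. If the calibration bends towards saturation, the ratio will be smaller, and concentrations should be read from that electrode's own curve.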